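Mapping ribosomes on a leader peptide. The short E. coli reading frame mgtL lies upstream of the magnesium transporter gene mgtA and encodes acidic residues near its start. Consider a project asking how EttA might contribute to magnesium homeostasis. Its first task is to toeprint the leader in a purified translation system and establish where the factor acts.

Without EttA, mgtL gives no toeprint at its acidic motif, so searching for a pause that EttA relieves will fail. The band appears with active EttA and is stronger with the ATPase-deficient variant EttA-EQ2. Run buffer beside each protein at 5 µM. Because the variant also detains ribosomes at the start codon, mark that position with retapamulin. Then repeat the three conditions on a leader whose two acidic residues are replaced by Asn or Gln. Take the band abolished by this replacement as the site for the magnesium experiments.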